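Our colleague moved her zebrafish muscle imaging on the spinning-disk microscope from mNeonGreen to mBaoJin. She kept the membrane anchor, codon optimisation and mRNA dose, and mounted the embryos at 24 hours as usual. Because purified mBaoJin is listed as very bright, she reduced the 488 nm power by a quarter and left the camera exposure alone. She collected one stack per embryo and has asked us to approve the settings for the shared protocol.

The power should probably go up. In day-old embryos with such constructs, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold merely draws level. A camera cannot change how much working protein the tissue contains, which purified-protein figures leave out. Even a modest cut can therefore leave her twofold short. The gain from mBaoJin is photostability, and underexposing a single stack achieves little.

Those rankings come from one confocal system, so she should measure the increase on the spinning disk. She should inject one-cell embryos with either green mRNA plus identically anchored mScarlet3 mRNA, about 40 pg each. She should then image three fields in about 20 embryos per group, holding power, exposure and gain fixed. After subtracting laser-off frames from each channel, she should average green/red ratios within each embryo, which corrects for uneven injections.

Below saturation, the protocol's power should be the old power multiplied by the mean mNeonGreen ratio and divided by the mean mBaoJin ratio. We can approve it once her usual raw counts and image quality return.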